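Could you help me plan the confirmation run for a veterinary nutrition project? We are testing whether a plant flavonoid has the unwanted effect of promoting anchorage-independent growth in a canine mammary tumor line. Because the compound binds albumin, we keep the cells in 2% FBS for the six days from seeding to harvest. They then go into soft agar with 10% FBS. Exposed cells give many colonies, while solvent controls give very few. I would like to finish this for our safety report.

The usual plan would repeat compound versus solvent, but that pair cannot show whether six days in 2% FBS suppressed your baseline. Full serum in the agar does not guarantee recovery. The evidence comes from just one human line, so check yours as follows.

1. Grow untreated cells for six days in 2% or 10% FBS, then compare them in agar. If they perform alike, your original pair is sufficient.
2. Otherwise, run solvent and flavonoid at both levels, matching attachment and recovery periods. Remember that albumin binding may lower the free dose at 10%.
3. Collect all groups into 10% FBS and embed equal viable numbers in triplicate.
4. After 10 to 20 days, calculate colonies per viable cell plated and subtract the solvent value at each serum level.

Begin your reading with the 10% solvent wells. Growth there, with little from viable 2% controls, points to suppression during preculture. If neither grows, check viability, the gel, and whether this line can form colonies. If exposed cells outgrow only the 2% controls, report an increase under low-serum conditions that may reflect preservation of an existing ability.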